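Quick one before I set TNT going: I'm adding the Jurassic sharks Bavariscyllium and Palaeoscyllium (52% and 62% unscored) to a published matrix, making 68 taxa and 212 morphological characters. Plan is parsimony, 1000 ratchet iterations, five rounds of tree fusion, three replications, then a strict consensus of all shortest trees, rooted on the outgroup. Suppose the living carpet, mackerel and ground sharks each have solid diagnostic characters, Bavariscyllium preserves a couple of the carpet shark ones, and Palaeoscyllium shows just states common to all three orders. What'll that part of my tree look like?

Let's follow Palaeoscyllium as TNT moves it around. We put it beside the three orders, and its preserved states fit. We move it inside the carpet sharks, and its question marks take on their diagnostic states for free. The same happens among the mackerel and ground sharks. Scored absences of those features could keep it out, but states shared by all three orders cannot. Bavariscyllium has a different trip, because leaving the carpet sharks costs it up to a couple of steps, assuming nothing conflicts.

Could one wanderer do much damage? A strict consensus keeps only groups with identical membership in every shortest tree. If Palaeoscyllium nests inside an order in some trees and outside it in others, we lose that order, however solid its characters. Searching harder won't break the tie.

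So we should expect a large polytomy containing both fossils and the pieces of all three orders, with only those subgroups surviving that Palaeoscyllium cannot enter for free. Bavariscyllium's carpet shark affinity will be hidden too. Let's keep both in the search, confirm the wanderer with pruned trees or IterPCR, then prune Palaeoscyllium from the saved trees. That reduced consensus should restore the three orders, with Bavariscyllium among or beside the carpet sharks.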